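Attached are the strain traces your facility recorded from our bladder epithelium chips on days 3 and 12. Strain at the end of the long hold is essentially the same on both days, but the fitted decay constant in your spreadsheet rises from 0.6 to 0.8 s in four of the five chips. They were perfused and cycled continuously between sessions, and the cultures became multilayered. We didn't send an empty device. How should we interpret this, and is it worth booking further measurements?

The chips respond more slowly but reach the same strain, which could well be the cells, though that needs a cell-free baseline. The unchanged plateau suggests little change in overall elastic stiffness, while four out of five is only suggestive. I would consider these explanations, in order:

1. The multilayer added viscous resistance. The time constant is roughly damping divided by stiffness, so thick epithelium can slow recoil even while PDMS sets the plateau. This varies between setups and needs checking for bladder cultures.
2. The pressure changed more slowly on day 12. Different tubing, a damp filter or condensate can add lag without changing the plateau.
3. The device changed after nine more days of soaking and cycling.

First check the residuals, frame rate and uncertainty, refitting both days over identical windows. Compare the rise with the scatter between repeated releases.

If it holds up, one short session is worth booking. Bring mature chips and record five releases each, with pressure logged at the inlet. Then remove the cells with trypsin, confirm they are gone, and repeat without disturbing the tubing. Include a cell-free device given the same treatment, ideally one aged alongside them.

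A return towards 0.6 s or below with an unchanged pressure trace would implicate the tissue. Recoil time might then track its integrity in live chips, once checked against junction staining, though it won't give a tissue modulus. If it stays near 0.8 s, the device or plumbing is responsible, and I would not book more.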